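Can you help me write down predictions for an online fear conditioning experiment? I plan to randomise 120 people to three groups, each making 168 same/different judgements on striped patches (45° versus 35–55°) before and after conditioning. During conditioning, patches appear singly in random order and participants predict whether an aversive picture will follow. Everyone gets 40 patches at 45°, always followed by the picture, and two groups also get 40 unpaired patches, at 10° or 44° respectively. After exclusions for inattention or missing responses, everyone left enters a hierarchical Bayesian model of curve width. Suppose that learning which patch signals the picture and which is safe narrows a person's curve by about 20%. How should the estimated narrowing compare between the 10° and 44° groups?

Your 20% applies to people who learn which patch is safe, so I'd first estimate how many can. The 35° gap between 10° and 45° is obvious, and most people should learn it within a few trials. The 44° group must identify a 1° difference from memory, at an oblique angle where discrimination is poorest. Untrained online thresholds are probably around 3–6°, and 80 trials offer little practice compared with the hundreds or thousands usually needed for substantial perceptual learning.

Most of that group will therefore experience one patch followed by the picture half the time. They can be fully attentive, so your exclusions will leave them in, and the model will pool them with any learners.

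I'd predict more narrowing in the 10° group. As a rough illustration, 90% learning would give about 18% narrowing there, while 10% learning would give about 2% at 44°, probably indistinguishable from zero with 40 people. That would reflect failure to learn, without showing that fine discrimination learning is less effective. Check the trial-by-trial predictions for differential learning, and if you want a hard but learnable condition, pilot a gap of roughly 5–10° or set it from each person's threshold.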